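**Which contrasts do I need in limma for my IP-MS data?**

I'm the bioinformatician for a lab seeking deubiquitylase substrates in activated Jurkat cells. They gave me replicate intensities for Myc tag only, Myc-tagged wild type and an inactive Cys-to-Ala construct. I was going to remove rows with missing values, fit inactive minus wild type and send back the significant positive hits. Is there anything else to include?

**Best answer**

Fit two discovery contrasts, wild type minus tag and inactive minus tag, and report their union. A log2 fold change of at least 1 with an adjusted p-value below 0.05 is a sensible first cutoff.

Your contrast presumes that substrates accumulate on the inactive enzyme. Sometimes they do. However, the alanine mutant can also lose a substrate altogether, probably because free ubiquitin sits in the binding site. You would throw that protein away either for its missing values or for its negative fold change.

So keep incomplete rows, and flag proteins detected consistently with wild type but absent from the other groups as candidates. Supply inactive minus wild type, on the log2 scale and adjusted for bait abundance, as a descriptive column only.

Support for this failure comes from a single enzyme, so ask the lab for a ubiquitin blot of their own pulldowns. Heavy mutant-only bands at 8–17 kDa would justify moving your flagged proteins to the top. Whatever its rank, a binder needs a deubiquitylation assay before anyone calls it a substrate.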